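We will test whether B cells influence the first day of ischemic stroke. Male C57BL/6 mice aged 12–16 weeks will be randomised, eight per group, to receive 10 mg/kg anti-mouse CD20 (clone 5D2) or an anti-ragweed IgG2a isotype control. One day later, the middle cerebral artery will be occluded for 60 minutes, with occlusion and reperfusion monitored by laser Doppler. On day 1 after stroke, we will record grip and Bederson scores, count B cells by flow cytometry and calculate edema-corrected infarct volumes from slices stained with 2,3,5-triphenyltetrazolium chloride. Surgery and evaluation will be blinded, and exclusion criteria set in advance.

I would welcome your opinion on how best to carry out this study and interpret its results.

My first thought is whether the antibody could alter the stroke by some route other than B cell loss. CD20 is largely restricted to B cells, and the isotype control matches the IgG2a load and its general Fc effects. It does not reproduce the clearance of coated cells, which occupies phagocytes and can briefly release cytokines. However, most clearance from blood occurs within hours, well before surgery. To mislead, the remaining response would have to shift a large ischemic injury appreciably, or happen to cancel a real B cell effect. I think that unlikely, and would pursue it only if a difference appeared.

Next I wonder whether one day is long enough for depletion. At this dose, circulating B cells should be largely gone, while splenic depletion may be partial and peritoneal cells more resistant. Since blood supplies the cells that could reach the brain this early, the timing suits the main question. I would count blood and spleen cells using CD19 and B220, because bound antibody can mask CD20. Stroke itself lowers lymphocyte counts, so I would compare against the stroked controls and confirm depletion in a small blood sample before surgery.

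I would run the study as planned, keeping temperature and anaesthesia consistent, making edema-corrected infarct volume at 24 hours the primary outcome, and reporting deaths and exclusions by group. I expect clear depletion with little difference in infarct volume, grip or Bederson scores, since few B cells enter the brain that early and antibody responses take days. That would argue against a major role for circulating B cells on the first day, although, as a rough estimate, eight per group can only exclude volume changes of about 30–40 percent. Larger infarcts after depletion would suggest protection, and smaller ones harm. Neither result would address later recovery or pre-existing antibodies, which this treatment leaves in place.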